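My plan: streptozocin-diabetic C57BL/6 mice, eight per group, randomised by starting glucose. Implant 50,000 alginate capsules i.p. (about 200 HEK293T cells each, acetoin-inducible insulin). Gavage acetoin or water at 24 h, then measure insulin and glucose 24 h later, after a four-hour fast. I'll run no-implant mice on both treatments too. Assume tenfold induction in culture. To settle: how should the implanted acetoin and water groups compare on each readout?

Each implanted mouse receives about ten million cells, a reasonable number for secreting enough insulin to affect blood glucose. A day after gavage allows time for transcription and secretion, and the fast reduces variation from feeding.

Could a reaction against human cells spoil the comparison? Alginate keeps host immune cells from contacting them, and the experiment ends 48 hours after implantation. Antibody responses and fibrotic overgrowth generally take a week or longer to become limiting. Some early inflammation is likely, but both implanted groups share it, and it is unlikely to erase a tenfold induction. The no-implant mice will show whether acetoin alone shifts either readout.

The insulin difference may be smaller than in culture because acetoin is cleared and the mice retain some insulin of their own. Leaky expression may also lower glucose slightly in implanted mice given water.

Expected result: implanted mice given acetoin should have higher circulating insulin and lower fasting glucose than implanted mice given water, which should remain hyperglycaemic.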